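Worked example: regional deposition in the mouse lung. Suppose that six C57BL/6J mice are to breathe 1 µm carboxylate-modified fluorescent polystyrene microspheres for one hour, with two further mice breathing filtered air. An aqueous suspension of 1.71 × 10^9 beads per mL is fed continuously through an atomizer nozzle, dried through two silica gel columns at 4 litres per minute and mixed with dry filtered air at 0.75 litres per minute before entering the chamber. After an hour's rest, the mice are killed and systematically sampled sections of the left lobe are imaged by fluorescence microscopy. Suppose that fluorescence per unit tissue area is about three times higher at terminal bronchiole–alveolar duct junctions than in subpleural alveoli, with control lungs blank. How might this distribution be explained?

Let's follow a bead from the reservoir to the section, starting with whether it travels alone. The atomizer makes droplets, and drying fuses any beads sharing a droplet into a cluster. A 5 µm droplet holds about 6.5 × 10^-11 mL, so at this concentration it averages 0.1 beads, and only about 5% of occupied droplets contain more than one. Larger droplets contain more, but are preferentially lost in the apparatus. The carboxylate charge discourages clumping in water, and collisions in such a dilute aerosol are slow. Even a doublet behaves like a sphere of only roughly 1.2 µm. We would need much of the dose in clusters several micrometres across to change the explanation, and the nose would remove many of those.

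Spraying and drying also leave beads charged, and no neutralizer is mentioned. That can increase losses to tubing and chamber walls and add somewhat to lung deposition. It should mainly alter dose, however, and is unlikely to create this regional pattern by itself.

Could the beads move after landing? Over one to two hours, cilia will clear some from conducting airways and macrophages will begin engulfing others, but wholesale migration from the pleura to the junctions takes much longer. Blank controls also argue against tissue autofluorescence as the source.

We can therefore explain the threefold difference as real, preferential deposition at the entrance to the acinus. Mice essentially lack respiratory bronchioles, so all the air entering an acinus passes from a terminal bronchiole straight over the first alveolar duct branches. There the flow slows and divides, and beads settling at roughly 35 µm per second reach nearby walls and ridges, helped by interception and some impaction. Subpleural alveoli receive less fresh aerosol per breath, and it has already lost particles upstream. The result is a centriacinar concentration with lighter deposition beyond it.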